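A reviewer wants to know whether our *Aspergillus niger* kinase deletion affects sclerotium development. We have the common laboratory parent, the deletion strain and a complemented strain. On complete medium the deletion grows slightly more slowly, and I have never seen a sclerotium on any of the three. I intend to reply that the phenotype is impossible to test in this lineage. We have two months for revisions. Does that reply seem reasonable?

You can test it within that time. This lineage has a capacity that routine culture leaves hidden: sparse colonies on malt extract agar with 1% (v/v) Triton X-100 can be surrounded by sclerotia within a week. Your present plates cannot show a loss because the control is already at zero. Supplementing them will not help either, as induction fails on both complete and minimal media.

For each litre, combine 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100. Make the same agar without Triton too, in case the deletion causes spontaneous sclerotia.

Dilute each strain to 250 conidia/mL and spread 100 µL per 9 cm plate. That delivers about 25 spores, the easily counted end of the 25–100 range. Keep everything at 30°C with the same lighting. A dark incubator will do, although darkness may not be required.

On day 6, search the colony edges with a stereomicroscope. Calculate each plate's score as sclerotia on well-separated colonies divided by the number of such colonies, and log the plating density and proportion of positive colonies. Return on day 14, since your slower mutant may simply be late.

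Measure colony size on the detergent as well. A mutant that barely grows there tells you little about development. Take ordinary diameters and conidial yields from separate plates lacking Triton.

Plan about three independent runs, with all three strains sharing a medium batch each time. Make comparisons within each run, and only when the parent produces sclerotia. Should it fail, test 0, 0.05, 0.1, 0.5 and 1% detergent, adding Czapek yeast agar as another base. Support for the assay is only qualitative, so let your parental plates establish the expected numbers and spread.

In your reply, describe effects specifically on Triton-induced sclerotium formation, without claiming a mechanism or fertility.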